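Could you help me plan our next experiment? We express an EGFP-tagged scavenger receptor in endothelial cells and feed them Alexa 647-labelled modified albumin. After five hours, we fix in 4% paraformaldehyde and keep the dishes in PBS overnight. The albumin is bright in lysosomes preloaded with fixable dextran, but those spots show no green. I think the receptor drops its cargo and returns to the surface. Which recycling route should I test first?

First check whether the receptor is there but dark. Acid quenches EGFP, and lysosomal GFP can stay hidden despite fixation and neutral storage.

Fix parallel dishes and give one set 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. Image both in neutral buffer with identical settings, comparing background-subtracted GFP in dextran-positive spots.

If green appears, the tag arrived and was masked, although residual acidity remains an unproven explanation. If it does not, try anti-receptor staining and lysosomal protease inhibitors before pursuing recycling.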